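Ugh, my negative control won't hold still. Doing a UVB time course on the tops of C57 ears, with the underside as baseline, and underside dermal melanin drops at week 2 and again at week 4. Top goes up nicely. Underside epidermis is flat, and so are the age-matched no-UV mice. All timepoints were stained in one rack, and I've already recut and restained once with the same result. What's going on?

The underside is probably responding to the UV. In C57BL/6J ears, repeated UVB on one face can lower dermal melanin on the other, while the shaded epidermis stays flat. Flat no-UV mice and a repeatable single-rack result argue against age or staining.

If you score percent area, rule out dilution, because a swollen dermis lowers that number without losing pigment. Measure thickness and rescore as melanin per millimeter of cartilage, splitting the faces at the cartilage.

If the drop persists, add top and underside dermis together. A steady total suggests redistribution, though it doesn't prove migration, while a rising total leaves local loss just as plausible. TRP1 and F4/80 staining on spare sections, with a red chromogen, will help separate changes in melanocytes from pigment in macrophages.

Make the no-UV mice your baseline, since a falling underside inflates your fold change. Compare each face and their sum at every timepoint, and claim a net dermal gain only if the sum rises.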